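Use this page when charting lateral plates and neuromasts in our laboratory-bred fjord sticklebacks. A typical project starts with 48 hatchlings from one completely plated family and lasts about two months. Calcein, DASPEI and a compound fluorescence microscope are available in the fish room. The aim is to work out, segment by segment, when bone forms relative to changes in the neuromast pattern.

Calcein can be repeated weekly for about two months, whereas DASPEI is reported to become unreliable when reapplied to the same stickleback. Unlabelled neuromasts would lower later counts and delay apparent arrivals. Since each plate's original neuromast normally disappears from view, failed staining could also look like development.

1. Assign eight fish to a plate series and forty to single sampling. This matters most, because it makes every neuromast count come from a first exposure.
2. House the eight individually from one week after hatching to preserve their identities. Each week, give 0.2% calcein for 10 minutes, wash twice and image under light anaesthesia. Withhold DASPEI throughout.
3. Take five unused fish weekly. Let the plate series guide the dates, so that samples run from 6–7 mm hatchlings to full plating.
4. Give each sampled fish calcein, followed one or two days later by 0.025% DASPEI for 15 minutes. Rinse, image with FITC and Texas Red filters, and retire it to prevent reuse. Check the optics before substituting dyes, as this pair can work together.
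5. Record length but arrange fish by plate count, because plating starts at varying sizes.
6. Score any calcified sliver as a plate, and neuromasts as absent, midline only or off the midline. Use the plate ridge or neighbouring neuromasts as your reference, because the line lies above the horizontal myoseptum near the pectoral fin.
7. Cross-tabulate the scores as a check. Expect about one neuromast per segment initially, then bone around it, then additions above and below. Off-midline neuromasts should be common in plated posterior segments and rare in unplated ones. This order is inferred across fish and does not prove cause.
8. Before attempting individual neuromast histories, compare restained fish with stage-matched, first-time siblings over the complete schedule. The original warning was never quantified, and findings elsewhere conflict.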